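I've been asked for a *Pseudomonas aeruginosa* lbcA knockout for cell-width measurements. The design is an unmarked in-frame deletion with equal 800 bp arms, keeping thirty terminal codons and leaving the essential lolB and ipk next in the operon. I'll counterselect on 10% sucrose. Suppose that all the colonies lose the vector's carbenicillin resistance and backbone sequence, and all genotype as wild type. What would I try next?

The usual suspect would be a broken sacB letting integrants survive sucrose, but these colonies would have lost the vector.

More relevant is that the piece I'm removing belongs to a larger working unit. When functions are physically linked, disabling one can weaken another, and the first looks more necessary than it is. A mutation used to stop the kinase BRAF pairing also weakens its binding of certain drugs, so a lost drug response can be wrongly put down to pairing.

My deletion might likewise remove both LbcA and something needed to express lolB and ipk. Mutants would die, revertants would survive, and I would call a dispensable gene essential. Thirty spare codons needn't preserve an internal promoter or a stable transcript.

So an intact frame is no guarantee. On the limited evidence for this locus, in-frame deletion fails, whereas replacement with aacC1 succeeds, though only in the operon's direction. The cassette's promoter may drive the downstream genes, but that is untested.

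I'd put aacC1 between the same arms in that direction, with its promoter and no terminator, keeping lolB's ribosome-binding site and start codon. In fact, I should build that first. I'll add gentamicin to the sucrose plates and confirm that the vector and every intact lbcA copy are gone, since single crossovers also resist gentamicin. The cassette stays in, because the strain may depend on it.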